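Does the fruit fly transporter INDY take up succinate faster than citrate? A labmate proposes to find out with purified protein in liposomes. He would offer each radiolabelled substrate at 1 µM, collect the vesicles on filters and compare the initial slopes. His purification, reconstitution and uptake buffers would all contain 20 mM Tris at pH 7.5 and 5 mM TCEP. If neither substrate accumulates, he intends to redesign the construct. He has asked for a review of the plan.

The reductant needs testing before the construct takes any blame. In liposomes containing cysteine-free VcINDY, a bacterial relative of INDY, 5 mM TCEP abolishes uptake of 1 µM succinate. Should the fly protein share that sensitivity, he would discard a working construct.

If he needs no reductant, he should leave it out. Otherwise, he should measure the pH of the finished buffers, then carry protein through purification, reconstitution and uptake with and without neutralised TCEP. The two versions need identical pH, sodium and potassium, and protein-free liposomes as a control. If both transport at the same initial rate, he can keep that dose of neutralised TCEP. If TCEP slows uptake, he should retest with 0.5 mM or with β-mercaptoethanol.

He might ask, "What is it doing to the bacterial protein, and would that change your advice?" Its three carboxylates probably let it bind in or beside the substrate site, although acid from an unneutralised stock is another candidate. The advice holds either way, because the pH reading catches acidification and the matched comparison catches inhibition. He should settle the buffer first and compare substrates afterwards.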